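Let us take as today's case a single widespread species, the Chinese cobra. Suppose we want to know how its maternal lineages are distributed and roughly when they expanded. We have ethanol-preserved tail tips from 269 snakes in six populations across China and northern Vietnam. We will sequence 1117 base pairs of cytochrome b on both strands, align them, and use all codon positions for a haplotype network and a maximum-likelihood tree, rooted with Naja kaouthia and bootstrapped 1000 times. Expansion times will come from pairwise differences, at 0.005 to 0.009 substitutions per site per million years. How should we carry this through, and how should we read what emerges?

I start with how fast this sequence keeps time. Taking the rates as per lineage, 1117 bases accumulate roughly 5.6 to 10 substitutions per million years, or one every 100,000 to 180,000 years. Two lineages diverge twice as fast, so each pairwise difference represents roughly 50,000 to 90,000 years.

Could third positions saturate? Even a split one or two million years old would give only about 1 to 4% divergence. With most changes at third positions, repeated hits would still be modest and manageable by a substitution model, and they would be negligible within a recently expanded lineage. I would keep all positions.

The tighter limit is having few mutations. An expansion 20,000 years ago would leave only about 0.2 to 0.4 new differences per pair, so I could distinguish very recent growth from growth several hundred thousand years ago, but could not confidently assign it to a particular climatic event. Rates calibrated on deep splits can also make recent events look too old, which is another reason to keep the dates approximate.

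I would proceed as planned, reconciling both strands and checking translation and double peaks before collapsing sequences into haplotypes. I would fit a substitution model, use the rooted tree to identify well-supported lineages, and map their frequencies across the six populations. The network will better display close relationships, where low bootstrap values are expected. I would then examine mismatch distributions within each lineage, since pooling divergent lineages creates peaks that reflect their separation. Where a star-like network, a unimodal distribution and negative Fu's Fs support expansion, I would fit tau and calculate time as tau divided by twice the whole-sequence rate. A tau of 2, for example, gives roughly 100,000 to 180,000 years, before adding uncertainty in tau. I would read the result as maternal history with broad dates.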